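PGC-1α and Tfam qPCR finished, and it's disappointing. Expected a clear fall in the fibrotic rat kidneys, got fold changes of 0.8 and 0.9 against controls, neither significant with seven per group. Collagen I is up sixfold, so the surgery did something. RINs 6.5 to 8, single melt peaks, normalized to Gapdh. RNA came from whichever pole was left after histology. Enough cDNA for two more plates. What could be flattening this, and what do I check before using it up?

My first suspect is Gapdh, followed by the sampling. Gapdh can shift in fibrotic kidney, and if it falls along with your targets as tubules are lost, normalization hides their decline and inflates collagen. Leftover poles also contain varying amounts of cortex and scar, which could swamp a real difference.

Before pipetting, compare raw Gapdh Cts between groups at equal RNA input. One cycle later in the fibrotic group would conceal a twofold fall. Then plot each animal's delta Ct against RIN and collagen, to see whether degradation or mildly affected samples explain the spread.

If your controls are contralateral kidneys, remember that they aren't equivalent to shams. Obstructing one ureter can impair mitochondria on both sides in mice, and a shared fall would cancel out. That may not hold for these transcripts in rats, so you'd need to keep the last plate for a comparison with time-matched shams.

Spend one plate on two other references, such as Ppia and Hprt1, plus a proximal tubule marker such as Lrp2. Fourteen samples in duplicate take 84 wells, leaving room for controls. If the references are stable, renormalize your existing data to their geometric mean. Widely scattered Lrp2 among controls would point to uneven sampling.

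Save the last plate until then, and if your controls are already shams, use it for Cpt1a, Acadm and Ppara, since Tfam often changes only modestly. If those are flat too, the suppression may be small at this time point. Staining your histology blocks for TOMM20 would reveal focal mitochondrial loss without costing any cDNA.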